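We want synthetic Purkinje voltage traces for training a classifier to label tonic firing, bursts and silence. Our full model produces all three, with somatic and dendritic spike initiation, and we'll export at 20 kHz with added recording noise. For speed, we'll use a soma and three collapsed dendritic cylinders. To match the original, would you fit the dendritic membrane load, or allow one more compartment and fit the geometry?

Ask what the collapse takes away. You have two initiation sites, and merging branches reduces the path between them. Wherever a firing pattern relies on such sites being partly isolated, shortening the path can eliminate it. Changing the load alters how much membrane must be charged, but leaves them just as close.

In a Purkinje model, the tonic phase is the interval during which potassium current keeps dendritic calcium spikes in check. With the soma next door, that check probably fails at once. Expect traces with bursts and silence only, leaving your classifier without true examples of one of its three labels. Added load does not bring that phase back.

Fit the geometry, then, using the extra compartment as a long, thin neck between the soma and the dendritic chain. Give it the dendrites' channels and smooth-dendrite capacitance. A neck 400 µm long and 3 µm in diameter is a reasonable opening value, though it rests on a single hand-tuned model, and higher axial resistivity may call for less length. Recalculate the area scaling after each adjustment, and judge against all three states. If tonic firing is missing, extend the neck. If bursts are missing, try both shorter and longer necks, because dendrites can be too short or too long to burst.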